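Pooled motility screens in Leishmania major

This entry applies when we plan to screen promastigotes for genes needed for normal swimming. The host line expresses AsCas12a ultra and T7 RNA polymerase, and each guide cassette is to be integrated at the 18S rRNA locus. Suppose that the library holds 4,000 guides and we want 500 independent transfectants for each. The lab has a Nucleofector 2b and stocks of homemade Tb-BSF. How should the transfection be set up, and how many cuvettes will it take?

Start with the Lonza Basic Parasite Nucleofector kit protocol. In L. mexicana, it gives about 20 times as many transfectants per cell as Tb-BSF and reaches roughly 1%. Repeating routine transfections to collect two million integrants is therefore a poor default, even with Cas12a cutting. That gain and rate are unproven in L. major, so step 5 sets the scale.

1. Cut the 18S locus with crRNA-4. Guide choice matters greatly, and a neighboring guide can be hundreds of times worse. In Tb-BSF, crRNA-4 works in L. major, though less well than in L. mexicana or L. donovani.
2. Linearize the donor, using PacI for pTB105. Keep its 350 nt arms, because longer ones are unnecessary when the locus is cut.
3. For each cuvette, mix 10 µg of donor with 10 µg of T7-driven crRNA-4 template DNA in 20 µL of ultrapure water. The template lets the cells make the cutting guide.
4. Resuspend 10⁸ cells in 100 µL of kit reagent, add the DNA, and pulse once with X-001 in the kit's cuvette. Keep the reagent, cuvette and 120 µL volume together, since any of them could contribute to the advantage.
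5. Run one library cuvette first and plate limiting dilutions for selection immediately, before division inflates the count. Efficiency is −ln(fraction of empty wells) divided by input cells per well.
6. Calculate cuvettes as guides × coverage ÷ (10⁸ × efficiency). If half the wells were empty at 200 cells per well, efficiency would be about 0.35%, and this library would need six cuvettes.
7. Sequence the selected pool, because a sufficient total does not guarantee even representation. Expect about a fifth of L. major clones to carry more than one guide, and allow for that when interpreting hits.

Order kit supplies and grow cells for the number of cuvettes that your pilot requires.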